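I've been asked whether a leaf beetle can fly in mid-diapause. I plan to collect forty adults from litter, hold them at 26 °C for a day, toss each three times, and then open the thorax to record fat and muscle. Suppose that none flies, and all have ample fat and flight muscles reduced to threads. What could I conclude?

Most people would ask whether the beetles were too cold, but a day at 26 °C answers that.

What gives me pause is inferring inability from animals with little reason to perform. A property that shows only under demand can go unseen without it. Steroid-treated zebrafish larvae can have normal-looking muscle until warmed, probably because only harder swimming tears the weakened fibres. Likewise, dormant darkling beetles can ignore a toss yet fly off a wet tile standing in water, probably to escape the wetness.

That mistake requires working machinery that is lying unused. My beetles would have threads where their flight muscles should be, and no incentive could make those lift an insect. There would be no hidden ability to miss.

I'll toss and dissect as planned. Given that result, I'll report that the sampled beetles were flightless in mid-diapause, with the dissections as my evidence.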